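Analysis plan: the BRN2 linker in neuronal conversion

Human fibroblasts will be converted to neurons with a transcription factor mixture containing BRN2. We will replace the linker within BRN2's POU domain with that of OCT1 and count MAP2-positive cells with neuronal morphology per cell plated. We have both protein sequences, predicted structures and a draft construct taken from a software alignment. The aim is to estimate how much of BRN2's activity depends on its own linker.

**Boundary review.** The draft will be checked before synthesis, because no later statistical adjustment can separate two changes made in one construct. The linker adjoins a basic cluster involved in DNA binding. If the parents' clusters differ in length, a gapless exchange can lengthen or shorten that cluster while appearing to alter only the linker. A tidy software alignment does not exclude this.

1. We will superimpose the flanking domains and place the upstream cut after the last structurally equivalent residue of the POU-specific domain.
2. We will identify the full arginine and lysine run independently in BRN2 and OCT1, including any part preceding the formal homeodomain.
3. We will pair the runs' first residues and their last residues, absorbing any length difference as a gap inside the shorter run.
4. The OCT1 insert will end directly before OCT1's run, and BRN2 will resume at the start of its own. We will neither pad nor trim the product to restore its length.
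5. We will inspect both translated junctions. A design passes only if its cluster equals BRN2's in sequence, length and charge, with no extension from OCT1.
6. Where reasonable alignments assign a residue differently, we will make one construct containing it, one lacking it and one with a neutral replacement.

**Comparison.** All constructs will be tested alongside wild-type BRN2 and a mixture lacking BRN2, in independent conversions at matched expression. After subtracting the yield without BRN2, we will express each yield as a fraction of wild type.

**Interpretation.** The linker will be credited only with the loss that persists across boundary variants. If the neutral version resembles the charged one, spacing is implicated. If it resembles the shorter one, charge is implicated.

**Limitations.** This precaution rests on a single paralog pair in mouse reprogramming, with the mechanism unresolved. We therefore assume no effect size for BRN2.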